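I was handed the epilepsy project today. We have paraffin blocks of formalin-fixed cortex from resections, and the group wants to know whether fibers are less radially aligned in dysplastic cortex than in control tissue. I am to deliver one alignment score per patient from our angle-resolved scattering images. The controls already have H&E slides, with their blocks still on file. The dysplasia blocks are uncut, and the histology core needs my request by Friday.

My score will treat random angles as disorganization, so I need real gray matter signal first. If I order the usual dewaxed blanks, cortical directions will fall into noise while the white matter looks reassuring. The stained controls would have regained some signal, and I could manufacture a disease effect from preparation alone. Staining everything would match the groups but recover only part of the information.

I will therefore request new 5 µm sections from both groups, dried below the melting point and delivered in wax, without solvents or mountant. I will scan them that way, setting exposure on the wax and holding it through each rotation.

After diffuser correction, opposite peaks give me θ = (φ₁ + φ₂)/2, modulo 180°. I can then average cos 2(θ − r) over each patient's cortex, where r is the local radial direction.

Support for the wax benefit is slim, so I want clear peaks and reproducible maps in adjacent control sections before anything gets stained. I will call the result tissue alignment, since scattering cannot single out axons.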